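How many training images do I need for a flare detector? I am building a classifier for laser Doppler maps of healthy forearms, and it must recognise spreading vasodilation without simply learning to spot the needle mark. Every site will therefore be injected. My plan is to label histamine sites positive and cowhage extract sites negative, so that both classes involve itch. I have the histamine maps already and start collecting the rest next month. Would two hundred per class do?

Fix the negative class before counting images, because yours would be full of flares. Cowhage's quiet reputation comes from spicules. Injected extract typically spreads vasodilation over ten or more square centimetres, apparently by recruiting deeper mechano-insensitive C-fibres. Collect negatives with 50 µL injections of β-alanine (8.9 mg/mL) and BAM8-22 (0.04 mg/mL) instead. The slight local erythema from BAM8-22 does not disqualify it at that concentration. These recipes rest on little data, so pilot them, measure each map against vehicle and histamine sites, and review any spreading response before assigning its label.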